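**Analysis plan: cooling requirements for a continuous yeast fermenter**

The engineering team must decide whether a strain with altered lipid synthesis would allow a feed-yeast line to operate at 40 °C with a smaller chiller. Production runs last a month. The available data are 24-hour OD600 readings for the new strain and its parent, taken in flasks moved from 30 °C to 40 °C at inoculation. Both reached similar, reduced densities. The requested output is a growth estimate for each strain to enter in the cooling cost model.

Base the cost model on cultures whose growth has stabilised over repeated daily transfers at 40 °C, and postpone the chiller decision until those data exist. The first day after warming can conceal a difference that would matter throughout a month of operation. Carryover of cell components made at 30 °C is a plausible but unconfirmed cause.

**Data collection.** Five colonies of each strain will be precultured separately in YPD at 30 °C. Each will seed 20 mL of YPD at OD600 0.1, shaken at 200 rpm and 40 ± 0.5 °C. At every 24-hour mark, staff will record density and return each lineage to 0.1 in new medium, using an inoculum volume of 0.1 × final volume / measured OD600. An identical series at 30 °C will provide the cooled reference.

**Duration.** Seven passages are scheduled, regardless of early similarity. All will be plotted, and the run will be lengthened while either strain shows a trend. Evidence on how soon benefits appear is sparse, so stability will be judged from these plots and not from p values.

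**Comparison.** Each lineage will contribute its mean over the final three passages to a two-sided Welch's t-test. Averaging is needed because readings from one lineage are related. An advantage must hold across lineages and consecutive passages. An isolated jump will prompt a repeat with independent transformants to check for spontaneous mutation.

**Model inputs.** Full growth curves will be recorded during a late, stable passage. The model needs growth rates, and an endpoint density mixes rate with lag and yield. The rates will be confirmed in production medium before any purchase.

**Decision.** The smaller chiller will be recommended only if stable growth supports the required throughput. Estimates will not be extended above 40 °C, since a benefit can disappear with a couple of degrees of further warming.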